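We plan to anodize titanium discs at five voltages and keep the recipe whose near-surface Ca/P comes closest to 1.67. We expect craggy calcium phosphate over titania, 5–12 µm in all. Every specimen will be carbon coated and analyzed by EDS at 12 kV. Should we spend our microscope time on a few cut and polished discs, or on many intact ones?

Charging is the usual worry with ceramics, but your carbon film takes care of that. Consider instead that you are measuring something uneven and layered. Converting emitted signals into composition normally assumes a flat, uniform source, and when that fails, the error can differ between specimens and survive any amount of averaging.

Your five voltages may produce five different surfaces. Crags may absorb extra phosphorus X-rays, or carry calcium-rich deposits, though neither explanation has been tested. A good apatite coating could then look too rich in calcium while a deficient one looks ideal.

Choose the cut discs. On these coatings, face-on Ca/P can run up to about 0.5 above section values, enough to change the winner, and limited evidence says that sections agree better with diffraction. Collect diffraction patterns and face-on spectra first. Then run at least three line scans per recipe across polished sections, average the outermost 2 µm, excluding resin, voids and the inner layer, and rank on those ratios.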